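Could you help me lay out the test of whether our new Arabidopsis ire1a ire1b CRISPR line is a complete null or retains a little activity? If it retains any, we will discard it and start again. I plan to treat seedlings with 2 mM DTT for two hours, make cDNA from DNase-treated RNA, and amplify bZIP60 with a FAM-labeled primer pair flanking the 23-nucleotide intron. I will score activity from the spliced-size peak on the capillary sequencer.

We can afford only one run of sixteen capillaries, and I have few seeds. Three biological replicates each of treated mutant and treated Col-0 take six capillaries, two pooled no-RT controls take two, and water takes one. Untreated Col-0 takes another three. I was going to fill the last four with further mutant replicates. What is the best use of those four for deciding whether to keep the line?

You will throw this line away on the strength of one small peak, so we need to know whether a true null could produce that peak. At the moment, none of your controls tells us.

Genomic DNA is a minor concern, since it retains the intron and you have DNase and no-RT controls. Water covers contaminated reagents. Heteroduplexes can mislead on a gel, but should come apart in a denaturing capillary, where 23 nucleotides is an easy separation.

The harder problem is the RNA itself. The bZIP60 intron lies within a folded pair of stem-loops, and reverse transcriptase can occasionally skip across structured RNA, giving a shortened cDNA at or near the spliced size. The shorter product may then gain ground during PCR. I wouldn't expect much of it, but your mutant will supply almost entirely unspliced template, and you will be searching just above baseline. The no-RT controls cannot show an artifact that needs reverse transcription. Untreated Col-0 cannot settle it either, because it has working IRE1 and may splice a little at rest. Further mutant replicates would use up seeds and reproduce the same ambiguity.

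An empty trace also needs interpreting. Treated Col-0 shows that you can detect abundant spliced message, but says little about a trace of it beside a huge unspliced peak. Both questions can be answered with RNA that has never met IRE1, which you can make by in vitro transcription without using any seeds.

So give all four capillaries to synthetic unspliced bZIP60 RNA, treated with DNase and diluted in carrier such as yeast RNA to roughly the mutant's transcript level. Run two alone and two with about one percent spliced transcript added, taking each through its own reverse transcription and the same PCR as your samples. If the mutants consistently exceed the unspliced background, discard the line. If they match that background and the spiked samples stand clearly above it, keep it. I would be fairly confident in that decision, with "null" meaning no splicing detected at that sensitivity.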